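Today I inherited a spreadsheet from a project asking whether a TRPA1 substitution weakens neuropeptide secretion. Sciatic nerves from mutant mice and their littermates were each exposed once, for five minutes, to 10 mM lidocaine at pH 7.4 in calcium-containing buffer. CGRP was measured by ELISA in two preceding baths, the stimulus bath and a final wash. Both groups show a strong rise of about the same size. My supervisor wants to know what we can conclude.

Before accepting a negative result, I should ask whether this assay could have revealed a defect. With 30 mM lidocaine it might not have, because wild-type output declines and a release mechanism needing neither TRPA1 nor TRPV1 emerges, partly supplied by intracellular calcium. Even double knockouts can then pass for normal.

These nerves received 10 mM. At that concentration, release depends on the channels, and a nerve without working TRPA1 should keep only about a tenth of the usual response. A strong mutant response therefore means what it appears to mean, and I have no reason to repeat the experiment with a different stimulus.

I will take each nerve's stimulus value minus the baseline immediately before it, average the nerves from any one mouse, and run a Mann–Whitney test between genotypes. I will also give the estimated difference and its confidence interval, because a modest impairment could escape detection. If the numbers bear out the plots, I will report that the substitution leaves lidocaine-evoked secretion largely intact.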